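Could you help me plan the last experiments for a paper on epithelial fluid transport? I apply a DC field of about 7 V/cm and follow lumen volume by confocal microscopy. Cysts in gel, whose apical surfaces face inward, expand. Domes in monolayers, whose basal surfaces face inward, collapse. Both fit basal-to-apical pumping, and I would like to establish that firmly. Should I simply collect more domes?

Stop the monolayer moving first, because your domes may then inflate. The field drives collective migration, which probably damages their rims and can hide inward transport. Extra domes would share that bias.

Titrate the PI3K inhibitor LY294002 on flat sheets until velocity along your field is near zero. Try about 25 µM, bearing in mind that 50 µM can send cells backward. Take off any silicone stencils, which can absorb it, pretreat for an hour, and perfuse at the same dose.

Run field and sham chambers with and without drug. Image domes and their surroundings at least every ten minutes, normalizing volumes to baseline. Some patches may keep moving, so choose a speed cutoff from the shams without looking at volumes, apply it everywhere, and report migrating domes separately.

Then compare stationary, stimulated domes with drug-treated shams. Swelling that ion transport blockers reduce would support filling whichever surface faces the lumen. That interpretation is provisional, resting on one cell line and a drug that might affect transport, so claim only a direction.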